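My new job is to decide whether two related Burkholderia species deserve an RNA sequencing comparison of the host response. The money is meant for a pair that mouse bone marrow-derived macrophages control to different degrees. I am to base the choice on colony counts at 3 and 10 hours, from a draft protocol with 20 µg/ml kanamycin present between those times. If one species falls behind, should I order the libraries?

I could be spending that budget on a gap made by kanamycin. In these macrophages, that exposure reduces counts of two Burkholderia species, especially the more sensitive one, though it hardly kills in medium. Without it, they grow about equally. Dosing both alike won't rescue my comparison.

I'll revise the draft to use two hours of 500 µg/ml, checking that this kills both in our medium, followed by thorough washing and antibiotic-free incubation. I'll plate supernatants to spot outside growth. I will order libraries only if the 10-hour to 3-hour ratios still differ.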